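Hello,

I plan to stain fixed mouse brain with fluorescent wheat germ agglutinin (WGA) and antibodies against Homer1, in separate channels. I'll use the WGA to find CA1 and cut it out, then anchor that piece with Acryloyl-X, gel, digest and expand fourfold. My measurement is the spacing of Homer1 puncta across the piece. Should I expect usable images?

Hello,

Yes, although one label may not last. Digestion and washing strip out whatever is poorly tethered, and WGA can largely disappear despite bright staining, probably because it has few lysines for anchoring. Labs see different outcomes, so anyone needing expanded WGA images should check retention. They should use biotinylated WGA, with acrylamide-modified streptavidin before gelation and a biotin-coupled dye after digestion.

That loss matters only if WGA is read after expansion, and yours has finished its job once you cut out CA1. Your spacings come from antibodies, which generally anchor adequately. Keep your ordinary WGA, follow the plan, and expect measurable puncta whatever happens in the other channel.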